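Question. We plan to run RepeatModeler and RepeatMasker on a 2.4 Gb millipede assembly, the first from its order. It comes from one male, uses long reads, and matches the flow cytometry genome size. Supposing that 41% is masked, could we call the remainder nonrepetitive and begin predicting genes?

Model answer. Collapsed repeats are the obvious concern, but the match to cytometry argues against much missing sequence. More troubling is that one selective method supplies a total for several forms. Any form lacking the feature it recognises is scored as absent. An antiserum can likewise overlook a protein carrying a fatty acid, possibly because the attachment hides its binding site.

These programs recognise interspersed elements and short tandem units, so long satellites may be passing as unique DNA. That happens in slugs and needs checking in millipedes, so 41% could be far too low.

Hardmask the interspersed repeats in a copy and run Tandem Repeats Finder on it. Merge its intervals with RepeatMasker's, and use the union both for the total and to softmask the original before gene prediction. Report class percentages as ranges from two pipelines, since they can differ even when interspersed totals agree.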